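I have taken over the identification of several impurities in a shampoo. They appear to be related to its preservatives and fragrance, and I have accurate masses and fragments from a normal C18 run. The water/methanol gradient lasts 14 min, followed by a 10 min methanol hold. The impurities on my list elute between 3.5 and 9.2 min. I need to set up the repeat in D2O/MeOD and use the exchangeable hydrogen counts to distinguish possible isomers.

Shampoo makes me think about surfactants. Those with a polar head and a long apolar tail that normally elute during the methanol hold can appear up to about 10 min earlier in deuterated eluents, near the end of the gradient. If they were my targets, I would start acquiring them before the ramp finished.

My last target, however, elutes at 9.2 min, almost five minutes before the hold starts. Everything I need is a gradient peak, so I can reuse the normal times.

First, I will set windows of ±0.4 min around those times. I expect movement of a few tenths of a minute at most.

Second, I will count the hydrogens on O, N or S in each candidate and call that number n. The [M+D]⁺ precursor will be (n+1) × 1.00628 above the normal positive ion, and [M−D]⁻ will be (n−1) × 1.00628 above the normal negative ion. A candidate with two such hydrogens therefore gains 3.01884 or 1.00628, respectively.

Third, I will enter all of these on an inclusion list with isolation of about 1 m/z. I should expect roughly half the usual signal, and the weakest negative ions may vanish.

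Fourth, I will run standards spanning my retention range in both eluents. Plotting one set of times against the other will show whether the windows need a small adjustment on this column.

Finally, I will pair the peaks by accurate mass and corresponding fragments, checking that any homologues move consistently. A carbon-13 peak is only 0.0029 Da below a single deuterium shift, so I need to read the masses closely. Since fragments can acquire deuterium in the collision cell, I will take each count from the precursor and keep the isomers that agree with it.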